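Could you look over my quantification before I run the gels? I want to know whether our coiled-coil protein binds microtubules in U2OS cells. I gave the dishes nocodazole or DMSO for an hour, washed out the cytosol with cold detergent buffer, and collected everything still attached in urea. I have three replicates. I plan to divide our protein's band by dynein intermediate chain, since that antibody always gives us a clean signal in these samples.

Don't divide by dynein. Your dishes retain nuclei, and nocodazole can raise residual dynein, dynactin, BICD2 and LIS1, apparently by sending them to the nuclear envelope. Dividing by a rising band would make an unchanged protein look like a microtubule binder.

Load equal cell equivalents, check total protein staining, and confirm that tubulin and MAP4 fall. Read your own band as gain on other retained structures minus loss from microtubules. Because relocation may vary between lines, stain your protein and dynein in both conditions, before and after extraction, checking the nuclear rim.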